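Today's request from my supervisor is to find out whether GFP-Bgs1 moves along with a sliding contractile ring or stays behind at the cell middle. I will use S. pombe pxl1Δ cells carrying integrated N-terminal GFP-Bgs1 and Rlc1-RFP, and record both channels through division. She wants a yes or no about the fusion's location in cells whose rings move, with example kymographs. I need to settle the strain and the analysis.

This strain would be a poor choice for measuring how severe pxl1Δ is, because GFP-Bgs1 partially suppresses its ring sliding and septation defects. For a sliding frequency or a septation index, I would want untagged Bgs1.

My question, though, is where the fusion goes when a ring does move. Some rings still slide in tagged pxl1Δ cells, and each of those gives me a chance to look. The milder phenotype may mean filming extra fields, but it does not prevent an answer. Locating the protein is exactly what this tag is for.

I will start with both channels every three minutes at 28°C, catching cells before a septum is visible, since sliding ends then. After checking channel alignment, I will pick cells whose red ring moves relative to the tips and draw kymographs along their long axes. A green band that follows the red one will mean the fusion travels with the ring, while a band left at the starting position will mean it stays behind. I will put the genotype in the legend and book the microscope with this strain.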